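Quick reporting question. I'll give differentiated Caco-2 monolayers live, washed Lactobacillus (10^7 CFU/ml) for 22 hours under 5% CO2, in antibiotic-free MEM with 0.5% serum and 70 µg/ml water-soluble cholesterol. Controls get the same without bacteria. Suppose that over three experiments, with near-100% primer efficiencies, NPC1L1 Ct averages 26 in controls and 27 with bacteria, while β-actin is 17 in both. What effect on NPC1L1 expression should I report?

ΔCt goes from 9 to 10, so ΔΔCt is 1 and expression is halved. Could 22 hours with live bacteria just be killing the cells, though? With lactobacilli, the main threat would be acid. But standard MEM has about 5.5 mM glucose, yielding at most roughly 11 mM lactate against about 26 mM bicarbonate, so the medium should stay reasonably buffered under CO2. Differentiated Caco-2 monolayers generally tolerate this modest dose, and unchanged β-actin fits with that, though it isn't a viability assay. So toxicity is an unlikely explanation. I'd report a roughly 50% reduction in NPC1L1 mRNA relative to controls (fold change 0.5, normalised to β-actin), with the spread across your three experiments.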